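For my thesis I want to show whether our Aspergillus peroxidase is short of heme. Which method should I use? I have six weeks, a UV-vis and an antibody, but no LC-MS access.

I'd measure activity per unit of peroxidase protein in cultures grown with and without hemin, backed by Soret spectra of the purified enzyme. You don't need LC-MS.

- In weeks one and two, grow triplicates with 0, 50 and 250 mg/L fresh hemin, plus the parent at each dose, since hemin itself oxidizes peroxidase substrates. Include 5 g/L autoclaved soy protein, with and without hemin. Record activity, pH and biomass, and quantify the enzyme by Western blot against a dilution series.
- In weeks three and four, purify from unsupplemented and hemin-only cultures by ion exchange or your tag. Compare the Soret peak near 407 nm with A280 at similar purity, because contaminants also lower the ratio. A pyridine hemochrome assay gives absolute heme content if you have enough material.
- Keep the last two weeks for an independent repeat.

Higher specific activity and a higher Soret ratio with hemin are good evidence of a shortage. If enzyme quantity rises but those stay constant, heme could still be limiting, since enzyme lacking it is often degraded before secretion. No response is inconclusive, as uptake can be poor, but a large gain with heme-free soy shows that the host can supply heme for more enzyme. Protein alone can also explain a hemoglobin boost, even when albumin does little. This varies between labs, so check with your soy flasks.

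Start with a quick test by incubating cell-free broth overnight at 4 °C with 1 to 5 µM hemin and 2 mM calcium, alongside parent broth. A gain specific to your strain suggests secreted apoenzyme. If purification stalls, that and the blot data still make a defensible chapter.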